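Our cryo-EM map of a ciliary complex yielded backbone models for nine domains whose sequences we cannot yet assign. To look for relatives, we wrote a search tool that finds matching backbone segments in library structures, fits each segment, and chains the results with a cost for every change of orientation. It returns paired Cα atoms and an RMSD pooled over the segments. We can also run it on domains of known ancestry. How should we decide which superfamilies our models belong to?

Your pooled RMSD arises from many local fits, each with its own rotation and translation. It therefore says little about how the segments sit together. Unrelated proteins have plenty of similar segments and will also achieve low values, despite your orientation cost. This holds for cryo-EM traces just as for crystal structures.

I would add a final scoring stage.

1. Let the tool choose the N atom pairs, then throw away its segment transformations.
2. Retrieve those atoms from your models as built and from the untouched library entries.
3. Remove each set's centroid and perform one Kabsch fit across all pairs, excluding none.
4. From the residual distances dᵢ, calculate s = √(Σdᵢ²/N) − mN.
5. Calibrate m and an acceptance limit on known relatives and decoys at your chosen sensitivity. Smaller scores support homology.

The benefit for your particular tool is untested, so compare decoy rejection under both scores at matched sensitivity on fresh superfamilies. Examine strongly hinged candidates part by part, and keep assignments provisional wherever several superfamilies share the fold.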